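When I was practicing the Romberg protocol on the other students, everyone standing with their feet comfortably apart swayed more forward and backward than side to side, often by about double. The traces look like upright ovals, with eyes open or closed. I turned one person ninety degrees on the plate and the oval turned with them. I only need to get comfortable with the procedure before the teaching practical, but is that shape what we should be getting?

Yes, that's the normal shape. With the feet comfortably apart, forward and backward sway is usually larger than side-to-side sway, and about double is quite ordinary. The body rocks about the ankles like an inverted pendulum, while two separated feet brace it well sideways, since you only need to shift weight between the legs. Closing the eyes doesn't change that geometry, so the oval stays upright, though it often grows a little.

Turning someone ninety degrees was a good check. The oval followed the person, which shows that the shape comes from their body and not from the plate.

One thing to know for the practical is that the classic Romberg test is done with the feet together. That narrower base increases sideways sway, so expect a rounder trace, or sometimes one that is wider than it is tall. Use whichever stance your class protocol specifies.

A few habits will make it run smoothly:

- Have people remove their shoes, and mark their foot positions with tape so that the stance matches between conditions.
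- Zero the plate while it's empty, and let the person settle for about five seconds before recording.
- Keep the trial length the same, commonly 30 seconds, with the arms in the same position and an eye-level target about two meters away.
- Ask them to stand quietly without talking, and repeat any trial with a cough or fidget, which usually appears as one big loop.
- Stand close enough to steady them when their eyes are closed.

If you're asked for the Romberg quotient, divide the eyes-closed value by the eyes-open value for the same measure, such as path length. Healthy students usually come out somewhat above one, and an occasional value just below it is ordinary trial-to-trial variation. Clinically, a positive test means losing balance with the eyes closed, so a little extra sway in a classmate doesn't count.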